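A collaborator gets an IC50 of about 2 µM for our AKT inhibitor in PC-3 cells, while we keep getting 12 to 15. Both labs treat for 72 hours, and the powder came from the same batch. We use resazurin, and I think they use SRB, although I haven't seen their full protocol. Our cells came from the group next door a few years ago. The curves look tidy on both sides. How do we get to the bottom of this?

The assay is my first suspect. AKT inhibitors shrink cells, so protein-based SRB and metabolic resazurin can disagree, particularly if your resazurin is saturating.

1. Get their protocol and compare seeding density, serum and curve fitting. Extra serum can bind drug, and relative IC50, absolute IC50 and GI50 can differ severalfold.
2. Using fresh drug stock, read resazurin after one to two hours, then fix the same wells for SRB. Seed about 2,000 cells per well and include a day 0 plate. If SRB gives 2 µM, it's the readout.
3. If both stay high, swap cells and DMSO stocks, and compare phospho-PRAS40 inhibition.
4. Meanwhile, get your cells STR profiled and mycoplasma tested, given their history. Replace them if either fails.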